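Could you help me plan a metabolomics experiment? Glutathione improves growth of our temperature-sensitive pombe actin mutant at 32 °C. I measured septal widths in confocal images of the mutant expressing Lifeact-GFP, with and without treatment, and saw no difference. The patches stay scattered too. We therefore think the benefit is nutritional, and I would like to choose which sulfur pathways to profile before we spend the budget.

Hold the order, because your nutritional hypothesis rests on that negative image result. Lifeact can partly correct mutant shape, even while patches stay scattered, and so may conceal a response. This is known from just one mutant, so check yours.

First, grow wild type and mutant at 32 °C, each with and without reporter and glutathione. Confirm the growth benefit in those cultures and measure widths using calcofluor. For each biological replicate, take untreated minus treated width as rescue, then subtract tagged rescue from untagged rescue. Report that difference with a confidence interval. If Lifeact changes the baseline or response, continue with untagged cells and phalloidin.

Next, delete a glutathione-degrading enzyme and test growth over twofold dilutions. Reimage at an effective dose, alongside untreated double mutants, since shape rescue may appear only when breakdown is impaired.

Profile sulfur metabolism if the required dose rises and the constituent amino acids rescue well. Stronger rescue, ineffective amino acids and dependence on the importer would instead favour intact glutathione. An unchanged dose response settles nothing.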